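Bafilomycin is meant to halt the last step of cellular recycling so that turnover can be measured. It also raises a signal that starts recycling, probably through reactive oxygen species, so fed controls given the drug already look partly starved.

Similarly, a genetic line that labels fly neurons can apparently shorten their branches, possibly through toxicity. Every brain from that line may repeat the error. In both cases, the measuring tool alters the supposed normal.

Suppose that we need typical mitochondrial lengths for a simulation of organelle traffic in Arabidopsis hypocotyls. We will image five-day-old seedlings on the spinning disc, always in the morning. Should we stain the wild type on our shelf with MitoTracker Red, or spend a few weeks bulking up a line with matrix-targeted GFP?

The first route puts a probe into every living organelle measured, so any response would pass for normal, as with the drug or the fly line. Here the direction is known from observation: MitoTracker Red can make Arabidopsis mitochondria look larger and longer than protein markers do, although the cause is unproven. The simulation could inherit oversized organelles, however reproducible the lengths.

Choose the reporter, remembering from the flies that genetic labels can also interfere.

1. Image unstained matrix-GFP seedlings, matching cell layer and light history.
2. Take each seedling's median length, and average across seedlings.
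3. Confirm the value with an outer membrane marker before entering it in the model.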